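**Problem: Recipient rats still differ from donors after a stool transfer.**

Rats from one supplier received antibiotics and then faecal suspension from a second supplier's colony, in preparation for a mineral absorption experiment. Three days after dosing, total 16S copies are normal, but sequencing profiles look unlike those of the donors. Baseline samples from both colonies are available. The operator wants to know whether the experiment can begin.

**Likely causes.** Colonisation may be unfinished, or it may have failed. Normal load cannot distinguish these, because surviving bacteria restore the total without any transfer.

**Check.** Delay the experiment until at least a week after two consecutive daily doses. Use untreated samples to identify variants characteristic of each colony, and track them against untreated and antibiotics-only controls. Proceed only when recipients carry nearly as many donor markers as donors do, with few native ones.

**If transfer is slow.** Consider housing each depleted female with one compatible, untreated female donor. In Jackson mice paired with Taconic donors, expect resemblance in about a day, compared with about a week for faecal or caecal gavage. These timings are not established for rats, so check on days one and three, then weekly.

**If native markers return instead.** Suspect failure in this direction. Antibiotics do not guarantee engraftment, and neither does success with the colonies reversed. Run a four-week pilot for each direction you need. Co-housing cannot be assumed to cure this failure and requires its own check.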